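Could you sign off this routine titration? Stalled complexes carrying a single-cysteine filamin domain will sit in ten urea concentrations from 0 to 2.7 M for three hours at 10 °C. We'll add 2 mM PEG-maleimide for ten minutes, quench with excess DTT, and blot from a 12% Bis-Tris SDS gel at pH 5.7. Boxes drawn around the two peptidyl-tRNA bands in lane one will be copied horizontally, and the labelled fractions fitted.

A reviewer would probably ask about equilibration first, but your three hours exceed the two-hour minimum for this assay.

I would stop at the copied boxes, which presume that a linked pair of molecules runs identically whatever it has been soaking in. A denaturing separation doesn't always deliver that. When mobility varies with the very treatment under study, a stationary window captures a changing share of the band, and produces a trend that can look convincingly biological.

Your pair is the filamin chain and its tRNA. In the middle lanes, either band could drop partly below its box. Missing more of the unlabelled band would inflate the fraction and make the domain appear less stable, whereas missing more of the labelled band would do the reverse.

The chemistry is ready, but the band assignment needs one more experiment. SDS notwithstanding, peptidyl-tRNA can run faster after intermediate urea concentrations. There is no established explanation, and with evidence from a single protein system, you need to determine the extent and range for your construct.

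Run all ten concentrations without PEG-maleimide, and note where the peptidyl-tRNA lies in each. After incubation, also digest a portion of each with RNase A for the neighbouring lanes. Those should give one level row of free chain, confirming that any dip depends on tRNA and should not be interpreted as cleavage or unfolding. If they don't, check digestion, proteolysis and gel distortion. Then run the labelled series, positioning both boxes individually in every lane. Provided the species stay resolved and within the linear range, you can fit the fractions as planned.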